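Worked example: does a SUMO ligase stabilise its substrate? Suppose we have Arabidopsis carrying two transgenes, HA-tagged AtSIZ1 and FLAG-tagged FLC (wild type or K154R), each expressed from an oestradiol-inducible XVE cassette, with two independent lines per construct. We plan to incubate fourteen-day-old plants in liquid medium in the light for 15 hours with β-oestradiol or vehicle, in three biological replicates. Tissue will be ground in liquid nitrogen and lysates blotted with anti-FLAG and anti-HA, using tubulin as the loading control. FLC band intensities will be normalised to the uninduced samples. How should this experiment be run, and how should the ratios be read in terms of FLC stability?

Imagine you finish with even tubulin, clean induction of HA-SIZ1 and a much stronger FLC band in both lines, and wrongly conclude that SIZ1 stabilises FLC. The step your controls cannot see is that oestradiol switches on both transgenes. FLC will rise because you induced its transcription, whether or not SIZ1 affects its turnover. That problem is certain in this design, and XVE induction can be tens of times or more, swamping a plausible twofold stability effect.

The denominator makes matters worse. Uninduced FLC represents promoter leak, probably close to blot background and dependent on insertion site. A twofold difference in leak changes the ratio twofold with no change in half-life. Comparing wild type with K154R therefore won't cancel the error, because they are different insertions, and two lines each cannot reliably average it away.

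You need to vary SIZ1 independently of FLC. Cross each FLC line to obtain plants carrying the same FLC insertion with and without inducible SIZ1, ideally adding a catalytically inactive SIZ1. Induce them all for 15 hours, measure FLAG-FLC mRNA, then add cycloheximide and sample at roughly 0, 1, 2, 4 and 8 hours. Normalise FLC to tubulin and then to each genotype's own induced time zero, within the blot's linear range. Follow HA-SIZ1 through the chase and include an MG132 arm. Extract under denaturing conditions with N-ethylmaleimide, so that you can account for SUMO-conjugated FLC. Alternatively, express FLC constitutively and induce only SIZ1.

As planned, your ratios measure inducibility and cannot be read as stability. Slower FLC decay with SIZ1 would show stabilisation. Loss of that effect with both K154R and inactive ligase would support a requirement for SUMOylation at that site, while persistence would suggest protection by binding or another route.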